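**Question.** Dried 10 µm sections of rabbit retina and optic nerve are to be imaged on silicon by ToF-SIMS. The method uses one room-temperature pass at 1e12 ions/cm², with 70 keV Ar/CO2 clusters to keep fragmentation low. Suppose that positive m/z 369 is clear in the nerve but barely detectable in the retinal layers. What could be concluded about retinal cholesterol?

**Model answer.** An absence is being inferred from a method selected for gentleness. Low breakage does not establish sensitivity: if little material is liberated and ionised, only the richest regions register.

The myelinated nerve is such a region, so calling the retina nearly cholesterol-free could mistake a detection limit for biology. In dried brain, this beam can almost lose grey matter, and the harsher 40 keV C60 yields more m/z 369, possibly because it sputters more. Retina may behave similarly, but that needs checking.

Reimage spare sections in positive mode at the same dose, starting with 70 keV water clusters of about 20,000 molecules. Include C60, but do not rely on it alone, since it sometimes misses grey matter too. Average about five areas per region. If another beam reveals retinal cholesterol, the original darkness reflected the measurement.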